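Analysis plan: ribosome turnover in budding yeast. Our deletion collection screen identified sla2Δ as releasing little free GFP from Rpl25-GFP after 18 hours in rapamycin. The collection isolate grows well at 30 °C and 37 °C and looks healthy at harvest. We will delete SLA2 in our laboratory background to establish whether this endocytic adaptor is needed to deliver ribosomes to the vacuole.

Good growth at 37 °C is unexpected for sla2Δ and suggests, without proving, that the isolate carries a suppressor. We therefore expect fresh knockouts to die during overnight rapamycin, making cleavage uninterpretable. We will spot parent, collection and fresh strains at 25 °C and 37 °C, and count dead cells after 3 and 18 hours of treatment. Meanwhile, we will build an auxin-inducible Sla2 degron, confirm depletion before adding rapamycin, and measure cleavage at the earliest time controls show it. The 18-hour endpoint stays only if fresh knockouts remain viable.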